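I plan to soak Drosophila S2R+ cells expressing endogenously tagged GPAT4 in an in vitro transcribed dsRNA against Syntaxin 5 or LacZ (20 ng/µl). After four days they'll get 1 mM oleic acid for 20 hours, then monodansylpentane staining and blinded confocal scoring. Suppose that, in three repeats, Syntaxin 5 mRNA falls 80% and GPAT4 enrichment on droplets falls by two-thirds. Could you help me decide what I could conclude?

The first alternative I'd weigh is silencing of another gene, which neither LacZ nor the mRNA measurement excludes. To explain your result, the dsRNA would need to share roughly 19 or more consecutive bases with another transcript, suppress it substantially, and happen to hit something GPAT4 targeting needs. Long dsRNA is diced into many different siRNAs, diluting any one accidental match, and fly cells lack the interferon response it provokes in mammals. If your sequence is free of such matches and CAN repeats, this is an unlikely source of a two-thirds drop.

The other question is how directly Syntaxin 5 acts. It supports ER–Golgi traffic, so five days of depletion could alter ER organization, droplet growth or GPAT4 abundance. General sickness would have to be pronounced to produce this effect, and should show in your images. Measuring droplet signal relative to ER signal in the same cell, among similarly sized droplets, largely handles the abundance and size explanations.

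You could reasonably conclude that Syntaxin 5 is needed for efficient GPAT4 accumulation on droplets in oleate-loaded S2R+ cells. A second, non-overlapping dsRNA or an RNAi-resistant rescue would confirm the attribution, and I would expect it to agree. The result wouldn't establish that Syntaxin 5 acts directly at ER–droplet connections, or that the remaining third of targeting is independent of it, since some protein probably survives an 80% mRNA knockdown.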